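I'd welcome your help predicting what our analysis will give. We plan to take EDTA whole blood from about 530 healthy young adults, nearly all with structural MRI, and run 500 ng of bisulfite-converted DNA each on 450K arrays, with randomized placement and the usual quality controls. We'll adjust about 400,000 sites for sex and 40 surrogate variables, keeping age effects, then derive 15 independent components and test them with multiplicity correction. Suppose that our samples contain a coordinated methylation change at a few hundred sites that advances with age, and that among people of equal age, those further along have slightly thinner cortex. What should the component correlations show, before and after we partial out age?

Your supposition links methylation to thickness by two routes. Older participants have both a more advanced pattern and thinner cortex, and at any given age the more advanced participants have thinner cortex too. Partialling out age removes only the first route, provided the second survives preprocessing.

That makes the surrogate variables worth a thought. Protecting age doesn't explicitly protect differences among people of equal age. If the surrogates captured those, your component would become nearly a copy of age and its partial correlation would vanish. However, a few hundred sites are only about 0.1% of the array, competing with much broader technical and cellular variation, and standard iteratively reweighted SVA downweights sites associated with the protected variable. Some attenuation is plausible, but erasure is less likely. You can check by repeating the analysis with fewer surrogates.

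Cell mixture could also track both age and thickness. Yet it affects many thousands of sites and is among the things that 40 surrogates capture best. To produce a correlation of 0.15 alone, the leftover mixture would need to correlate at about 0.4 with both the component and thickness, which is implausible for thickness in healthy young adults. Adding estimated cell proportions should change little.

Assuming the pattern is strong enough to emerge among your 15 components, I would expect one that correlates positively with age and negatively with thickness, once you orient its arbitrary sign. After you partial out age, the thickness correlation should shrink but remain negative. As a rough illustration, if age correlates at 0.4 with the component and −0.3 with thickness, a raw correlation of −0.25 becomes about −0.15. Your corrected significance threshold is a magnitude of about 0.13, so a very slight true effect could remain without reaching significance.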